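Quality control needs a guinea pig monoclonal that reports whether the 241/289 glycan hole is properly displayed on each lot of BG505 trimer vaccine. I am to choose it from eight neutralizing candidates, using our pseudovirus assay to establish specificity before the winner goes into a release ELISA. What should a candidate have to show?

Failure against the 289 knock-in, P291S, is insufficient. Some guinea pig C3/V4 antibodies fail there too, so I could end up monitoring the wrong surface on every lot.

I will compare the parent with S241N, P291S and T465N individually, and with changes at 339, 363, 392, 357–360 and 396. Reading these together, I want an antibody that loses against S241N and tolerates most C3/V4 changes, including N339A and 357–360. Because S241N also stops certain fusion-peptide antibodies, I will send those candidates for negative-stain imaging and choose one whose footprint covers the hole.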